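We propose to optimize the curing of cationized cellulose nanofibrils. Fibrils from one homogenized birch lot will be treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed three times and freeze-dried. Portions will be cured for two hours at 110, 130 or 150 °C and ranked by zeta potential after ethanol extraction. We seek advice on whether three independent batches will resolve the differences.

Variation in the starting pulp would be most reviewers' objection, but using one homogenized lot removes it.

My concern is that the variable under study acts downstream of a purification. A fixing step can work only on what reaches it. If the reagent is still free during purification, it is removed as efficiently as any impurity, and all the later treatments become replicates of a blank.

In this proposal the three washes stand between the silane and the oven. After reaction at pH 4, water washing leaves only traces of this silane and ethanol washing leaves nothing detectable, probably because the silanols condense slowly in mild acid. All three temperatures would look much like untreated cellulose. You might conclude that curing temperature is unimportant, and more batches would only make that conclusion look more secure.

Please move the reaction to pH 8, which gives cationic fibrils that withstand washing. Hydrolyse the silane at that pH for two hours, using about 60 mmol per gram of cellulose, since lower doses are untested. Combine with the fibrils in roughly 2:1 water/methanol, recheck the pH, and schedule 24 hours of unheated stirring. Book electron microscopy too, because this route also yields particles around 10 µm. Three batches are a reasonable pilot for estimating scatter, but make the second and third only after the first shows a positive zeta potential following ethanol washing.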